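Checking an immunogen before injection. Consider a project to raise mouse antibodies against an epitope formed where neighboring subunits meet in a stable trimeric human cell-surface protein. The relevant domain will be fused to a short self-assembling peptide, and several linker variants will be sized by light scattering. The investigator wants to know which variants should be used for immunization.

Select the variants that form trimers. When overall antibody response is the goal, apparently monomeric peptide fusions deserve testing, since a β-annulus fusion of one viral receptor-binding domain looks monomeric yet outperforms the free domain in mice. Here, however, the epitope spans subunits. A mostly monomeric preparation largely lacks it, and high titers against other surfaces would not compensate.

Measure molar mass under native conditions and divide by the mass of one chain. Advance correctly folded variants that hold a ratio near three on dilution, and redesign those near one.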